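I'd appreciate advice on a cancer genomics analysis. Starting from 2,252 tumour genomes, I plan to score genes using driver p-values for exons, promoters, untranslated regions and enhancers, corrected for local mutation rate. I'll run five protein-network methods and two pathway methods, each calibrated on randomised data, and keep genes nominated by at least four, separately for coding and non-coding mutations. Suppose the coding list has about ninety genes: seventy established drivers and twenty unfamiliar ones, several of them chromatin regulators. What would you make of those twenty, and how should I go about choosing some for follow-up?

The main question is how much evidence each gene supplies itself. Network methods can promote a gene because its neighbours score highly, and chromatin regulators often share complexes with strong drivers. However, your scores already correct for local mutation rate, and calibration plus four votes should remove many weak connectors. A few could survive, but I doubt they explain most of the twenty.

There is also room for real drivers below single-gene significance. At roughly three mutations per megabase, a 1.5 kb coding sequence collects about ten background mutations across 2,252 genomes. Selection in 0.3% of tumours adds about seven, giving a p-value near 0.03. That is far from the roughly 0.0000025 needed across 20,000 genes, but is the kind of signal that pathway context can usefully support.

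I would treat the twenty as credible candidates, without assuming that the seventy known drivers establish their error rate. Rank them by their own p-values, truncating or hotspot mutations, second hits and expression in the affected tumour types. Rerun with the established drivers' scores neutralised, and demote genes that both disappear and lack their own mutation excess. Then take the best five or so, including any well-supported chromatin regulators, into an independent cohort and functional tests.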